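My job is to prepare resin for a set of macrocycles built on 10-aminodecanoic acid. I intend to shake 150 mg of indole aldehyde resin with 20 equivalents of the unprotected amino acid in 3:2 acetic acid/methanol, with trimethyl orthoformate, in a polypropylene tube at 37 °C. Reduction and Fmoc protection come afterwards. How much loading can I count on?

This is a reversible condensation, and I am driving it with something that destroys water by reacting with it. That only helps cleanly if the additive leaves both partners alone. If it also reacts with either, it takes away what the condensation needs.

My partners are an amine and a bound aldehyde, and orthoformate might consume the first or convert the second to an acetal. Neither route has been established, but the practical penalty is known: I should expect about a third of the loading that 3 Å molecular sieves would give, and so less of every macrocycle. That ratio rests on limited evidence, may shift with chain length, and gives me no absolute figure.

I will keep the free amino acid and the solvent, then, and switch to sieves, which work despite the acid. The amino acid goes into 7.5 mL of glacial acetic acid, and that solution goes onto the resin and 5 g of sieve beads in 5 mL of dry methanol. After 18 hours at 37 °C, I will decant the suspension from the sieves and reduce with 30 equivalents of NaBH3CN, vented in the hood for hydrogen and HCN. Once the dust is washed out, I will size each synthesis from the batch's measured Fmoc loading.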